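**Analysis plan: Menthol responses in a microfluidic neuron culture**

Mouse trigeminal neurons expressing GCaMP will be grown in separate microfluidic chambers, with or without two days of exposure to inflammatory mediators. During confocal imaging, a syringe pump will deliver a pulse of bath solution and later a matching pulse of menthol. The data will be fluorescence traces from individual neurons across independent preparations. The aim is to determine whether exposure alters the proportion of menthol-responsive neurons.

**Rationale.** A pump pulse applies shear, to which sensitized neurons may respond. The bath pulse would then contain real signals. If about one cell in ten responds fully, the bath mean + 3 SD approaches a full response, hiding menthol responders and possibly reversing the comparison. A 99th percentile also fails once more than 1% react. The essential safeguard is therefore a fixed upper limit on the cutoff.

**Procedure.**

1. We will record about 10 seconds before and 35 seconds after each pulse, hold flow and acquisition settings constant, and verify recovery between pulses.
2. For every neuron and pulse, ΔF will be the smoothed peak minus the immediately preceding baseline.
3. Before comparing groups, we will pool bath responses from unexposed chambers across preparations. One limit, C, will be placed above their noise and below clear menthol responses.
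4. Using all neurons in each chamber, we will calculate **cutoff = min(mean(ΔF_bath) + 3 × SD(ΔF_bath), C)**. Quiet chambers thus keep a cutoff suited to their own noise, while reactive chambers cannot exceed C.
5. The primary outcome will be the percentage of neurons whose menthol ΔF exceeds their chamber's cutoff.
6. The percentage whose bath ΔF exceeds C will be reported separately as mechanical sensitivity.

**Checks.** We will plot bath amplitudes and uncapped cutoffs by group. A high-amplitude tail with frequent capping in exposed chambers would suggest real flow responses. Because shear also accompanies menthol, we will repeat the comparison in bath-negative neurons, recognizing that they are a selected population, and test specificity with a TRPM8 antagonist.

**Limitations.** The rule derives from one culture system and may not be optimal, so we will repeat the analysis across plausible values of C. We will inspect noisy chambers, where capping can create false positives. If noise and responses overlap heavily, we will not use the rule.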